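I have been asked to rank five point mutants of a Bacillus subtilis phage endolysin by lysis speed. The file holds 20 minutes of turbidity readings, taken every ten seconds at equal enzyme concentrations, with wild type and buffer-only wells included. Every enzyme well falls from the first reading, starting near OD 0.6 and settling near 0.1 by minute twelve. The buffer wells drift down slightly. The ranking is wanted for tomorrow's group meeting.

Is 20 minutes enough? It would not be if a mutant were still flat or falling at the end, since impaired endolysins can idle for over an hour before lysing well. Then I would record for three hours or more and separate lag from maximal rate.

But all of these start immediately and finish by minute twelve, so no late collapse lies beyond my window. I will take each trace's steepest early slope, subtract the buffer drift, and rank the mutants relative to wild type. Nothing needs repeating before tomorrow.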